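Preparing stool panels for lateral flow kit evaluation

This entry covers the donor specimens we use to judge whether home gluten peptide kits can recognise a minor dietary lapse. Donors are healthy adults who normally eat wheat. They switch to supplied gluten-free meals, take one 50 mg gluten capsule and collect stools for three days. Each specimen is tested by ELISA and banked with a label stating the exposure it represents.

1. Require about two gluten-free weeks plus negative stools before dosing. Negatives alone are insufficient, because dietary gluten can re-emerge after several blank days, a week or more after eating.

2. Label positives "50 mg" only when collected 0.5–3 days after dosing and outside the previous diet's window, which lasts at least eight days. Label overlaps "indeterminate", because old and new gluten give similar concentrations.

3. Run undosed donors through the same procedure using both assays, because the two-week interval is unvalidated and kits may have different windows.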